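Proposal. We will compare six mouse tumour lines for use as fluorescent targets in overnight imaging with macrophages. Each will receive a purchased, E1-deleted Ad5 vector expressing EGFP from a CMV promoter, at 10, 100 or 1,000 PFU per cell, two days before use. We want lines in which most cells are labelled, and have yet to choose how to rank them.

Review. Sorting candidates by a visible signal always makes me ask whether that signal requires anything beyond the property sought. If so, good candidates can fail on the surplus requirement. With E1A-intact oncolytic Ad5, for instance, mouse tumour cells can remain dark yet express E1A, raise MHC I and CD80, and respond in animals. Fluorescence then undercounts entry, and E1A should decide which lines stay.

That error needs a gap between what is wanted and what is seen, and your design has none. The vector has no E1A to express, and its only job is to make EGFP. A dark cell is an unlabelled target, whatever the reason.

Use ordinary flow cytometry at 48 hours. Set the gate on each line's mock sample, rank by the percentage of live cells that are green, and take the lowest dose that labels most of them.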